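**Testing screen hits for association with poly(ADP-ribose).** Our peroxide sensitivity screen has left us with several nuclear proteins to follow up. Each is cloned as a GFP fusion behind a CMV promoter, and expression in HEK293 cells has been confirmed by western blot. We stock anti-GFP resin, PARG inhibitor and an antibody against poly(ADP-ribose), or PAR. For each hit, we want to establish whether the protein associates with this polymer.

1. Before any immunoprecipitation, measure total PAR in fusion and GFP-only cultures given 5 µM PARG inhibitor, with and without 1 mM peroxide, for one hour. This step matters most. Overproduced CHD6 sharply lowers PAR even with PARG blocked, and a hit that behaves similarly could look falsely negative.
2. If induction holds, co-immunoprecipitate. If it collapses, continue below, because you must supply the ligand.
3. Lyse unstressed cells expressing the hit, GFP or GFP-CHD4 in cold buffer with protease, PARP and PARG inhibitors. These protect the proteins and prevent PAR synthesis and breakdown.
4. Coat streptavidin-agarose with 50 µL of 10 µM biotin-PAR or biotin for 30 minutes at 4°C. Block spare sites with 80 µM biotin for 15 minutes and wash twice.
5. Rotate 5 µL of beads with 2 mg of extract for two hours at 4°C. Wash up to five times to reduce background.
6. Elute in hot SDS buffer and blot inputs and eluates for GFP. A positive hit appears on PAR beads only, with GFP alone on neither. CHD4 must bind for a negative to count. Bridging is possible, so claims of direct binding require purified protein.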